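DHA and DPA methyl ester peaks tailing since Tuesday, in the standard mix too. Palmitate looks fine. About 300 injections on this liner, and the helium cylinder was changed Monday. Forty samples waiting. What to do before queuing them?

Change the liner and septum, but check for leaks first. After 300 injections, a dirty, active liner is the likeliest cause, and late polyunsaturated esters often suffer before palmitate does. The tailing standard puts the problem in the GC, and Monday's cylinder change makes air ingress the other suspect.

1. Check the regulator and disturbed fittings with an electronic leak detector, confirm the helium grade (99.999%) and look at the oxygen trap indicator. On a GC-MS, run an air and water check. Fix any leak before heating the column, because oxygen damages polar FAME phases quickly.
2. Cool the inlet and oven, then fit a new deactivated liner of the same type, with a new O-ring and septum. Leak-check the inlet.
3. Purge with carrier for 15 to 20 minutes with the oven cool, then heat up and run one or two solvent blanks.
4. Inject a fresh aliquot of standard three times and compare it with a run from before Monday. Look for tailing factors back at their old values (typically about 1.2 or less), a DHA to palmitate area ratio within about 5% of normal, and the usual baseline. If it passes, queue the samples.
5. If it still tails, trim 20 to 50 cm from the inlet end of the column, reinstall it at the correct depth and replace the inlet seal if dirty. Retest and update the retention windows.
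6. If tailing persists with higher bleed or markedly earlier retention, suspect oxygen damage. Try a known good cylinder and fresh trap, condition within the column's temperature limit, and replace the column if it doesn't recover.

Meanwhile, keep the samples tightly capped in the dark at minus 20 °C, ideally under nitrogen. When you run them, put a standard at the start, after every ten and at the end, so any relapse only costs you a few reinjections.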